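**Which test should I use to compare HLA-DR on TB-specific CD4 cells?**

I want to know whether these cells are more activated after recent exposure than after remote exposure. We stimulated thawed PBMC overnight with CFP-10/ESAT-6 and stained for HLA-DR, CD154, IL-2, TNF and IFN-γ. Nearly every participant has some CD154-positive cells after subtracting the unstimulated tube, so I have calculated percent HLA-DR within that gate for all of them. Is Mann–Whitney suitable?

It can be, but first fix whose cells you compare. Overnight CD154 can flag many unsensitised people even after subtraction, so your HLA-DR percentages may largely describe background cells. Regate on CD4 cells expressing IL-2, TNF or IFN-γ. Test each person's stimulated against unstimulated counts (one-sided Fisher's exact, Benjamini–Hochberg corrected), keeping those with q ≤ 0.01 and frequencies at least threefold background. Compare HLA-DR on cytokine-positive cells in those responders only. Not every lab sees this CD154 problem, so check both gates against IGRA-negative and IGRA-positive controls from your population.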